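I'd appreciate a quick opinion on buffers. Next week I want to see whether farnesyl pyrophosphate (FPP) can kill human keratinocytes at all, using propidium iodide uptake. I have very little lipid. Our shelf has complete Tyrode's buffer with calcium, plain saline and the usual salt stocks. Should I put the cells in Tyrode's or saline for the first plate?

Start with saline, but add calcium afterwards. In a mast cell line, FPP killing requires calcium, yet physiological buffer can take several times more lipid than saline with calcium last. Composition rather than order may be responsible, and keratinocytes may behave differently, so titrate afresh. Give washed cells 0–60 µg/mL FPP in calcium-free saline for ten minutes, add CaCl₂ to 2 mM, and read for an hour alongside FPP-only and calcium-only controls. Include one Tyrode's series at matching calcium, and continue with saline if it needs less FPP while the controls stay healthy.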